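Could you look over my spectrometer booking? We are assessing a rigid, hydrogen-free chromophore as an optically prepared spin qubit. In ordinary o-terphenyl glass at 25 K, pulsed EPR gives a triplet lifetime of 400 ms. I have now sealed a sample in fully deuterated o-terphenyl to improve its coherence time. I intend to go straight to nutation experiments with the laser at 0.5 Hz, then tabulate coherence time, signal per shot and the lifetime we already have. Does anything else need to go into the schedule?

Yes, put a fresh lifetime measurement ahead of the nutations. Your 400 ms corresponds to just 2.5 s⁻¹, which includes whatever decay the glass provides. Deuterating the host can cut that contribution even though your molecule has no hydrogen. Losing well under 1 s⁻¹ would be enough to make your table wrong and increase the carryover between shots.

1. Pencil in 1.3 to 1.4 times the old lifetime, or 520 to 560 ms. Support for this factor is slim and may not extend to your host, so be ready for a larger or smaller change.

2. Calculate a ceiling for the laser from f ≤ 1/[τ ln(1/r)], where r is the surviving fraction you can accept. Taking 560 ms and 1% gives just under 0.39 Hz. Begin at 0.2 Hz to leave room for a long scan.

3. At 25 K, step the delay between flash and echo sequence out to 4 s. You need at least five expected lifetimes, so extend the scan and slow the laser if the tail has not reached baseline.

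4. Give the early polarization decay and the slow absorptive tail separate time constants. Provided spin–lattice relaxation is much the faster process, the tail tells you the lifetime. Check this carefully, since a qubit candidate may relax slowly.

5. Put the measured value into the formula and try both the resulting rate and half of it. Start the nutations once signal per shot and fitted lifetime agree between the two.

6. List each lifetime under its own host and isotopic composition. Any supporting phosphorescence should come from a matching glass.

If you want to claim that deuteration caused a change, degas and freeze a protonated and a deuterated sample in the same way, then report Δk = 1/τ_H − 1/τ_D. Otherwise, residual oxygen or a better glass could explain it.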